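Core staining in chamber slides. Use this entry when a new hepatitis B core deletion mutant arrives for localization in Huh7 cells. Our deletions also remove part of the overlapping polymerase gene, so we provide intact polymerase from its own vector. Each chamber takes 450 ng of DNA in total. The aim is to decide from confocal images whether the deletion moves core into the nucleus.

1. Mix 50 ng polymerase vector with 400 ng core vector. Stay below 1:5 by mass, because generous complementation tends to trap core in the cytoplasm.
2. Include reduced-polymerase and polymerase-free chambers, replacing the missing DNA with empty vector. The limit is only approximate, so go lower if nuclear staining rises.
3. Survey wild type over several doses and times, since early or weak expression can leave it nuclear.
4. Match dose, fixation time and antibody across constructs, and confirm comparable levels by blotting. Otherwise, expression differences can resemble a mutant phenotype.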